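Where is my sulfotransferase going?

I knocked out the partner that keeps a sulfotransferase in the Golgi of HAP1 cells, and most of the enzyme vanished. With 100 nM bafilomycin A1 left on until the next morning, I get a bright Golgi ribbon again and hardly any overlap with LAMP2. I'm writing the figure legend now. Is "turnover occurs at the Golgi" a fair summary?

**Best answer:** Where a protein sits after lengthy bafilomycin treatment need not be where it normally gets destroyed. The drug seems to stop some cargo leaving the Golgi, so your legend goes too far.

Skip the baf and isolate lysosomes from wild-type and knockout cells, each with and without a day of E64d, leupeptin and pepstatin A. Blot for full-length protein and small pieces, since immunofluorescence can miss digested material. Look for knockout enrichment relative to LAMP2. A weak untreated lane that strengthens with inhibitors points to arrival followed by digestion. Two blank lanes settle nothing.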